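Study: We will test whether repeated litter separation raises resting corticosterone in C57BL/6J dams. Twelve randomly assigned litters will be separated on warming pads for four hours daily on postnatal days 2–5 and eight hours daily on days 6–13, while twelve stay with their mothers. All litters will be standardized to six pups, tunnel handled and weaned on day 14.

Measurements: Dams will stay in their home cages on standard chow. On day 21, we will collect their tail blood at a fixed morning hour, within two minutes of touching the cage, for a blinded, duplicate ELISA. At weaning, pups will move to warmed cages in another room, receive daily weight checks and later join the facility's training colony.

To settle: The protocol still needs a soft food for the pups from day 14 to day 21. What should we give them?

By the time the pups receive this food, they will be in another room and will have no further contact with their mothers. Our only endpoint is corticosterone in the dams, which stay on standard chow. A rich supplement placed in a shared cage could be eaten by the dam and alter her metabolism or stress hormones, but our design leaves no such route. Nor can the food change suckling demand, since nursing ends on day 14 in both groups.

We might also worry that the diet would leave lasting effects on the pups' growth or stress responses. That would matter if we planned to measure them, but they are going to the training colony. We therefore have no reason to buy a purified diet or match intake between groups, and can choose on welfare and convenience.

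The real risk is that day 14 is early for weaning. The pups' eyes will have only just opened, they will barely have begun eating solids, and they may struggle with hard pellets or a high water spout. Those separated for eight hours a day may also be lighter. They need something nutritionally complete, wet and easy to reach. A hydration gel alone would not nourish them, and hand feeding milk replacer to everyone would add handling and a risk of aspiration. Softened chow supplies both food and water, smells familiar and leads naturally to the pellets they will eat later. The warmed cages should reduce their energy needs, and the daily weighing already planned should identify any pup that is slow to start eating. We expect most to manage, perhaps after a brief pause in growth, and we are confident that the choice will not affect the dams' results.

We will give all pups our standard chow soaked in drinking water to a soft mash, freely available in a shallow dish on the cage floor from day 14 to day 21, alongside their usual pellets and water. Because wet food dries out and spoils in a warm cage, we will replace it morning and evening.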